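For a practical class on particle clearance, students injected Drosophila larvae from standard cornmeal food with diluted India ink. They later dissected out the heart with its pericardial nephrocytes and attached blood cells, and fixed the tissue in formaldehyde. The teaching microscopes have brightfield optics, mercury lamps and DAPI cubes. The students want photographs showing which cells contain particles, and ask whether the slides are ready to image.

Start from what makes the image: particles appear dark because they remove light from the transmitted beam. When the tracer is dietary silver, the deposits can be yellowish and absorb weakly, so every sample should first be browned with about 10 seconds of mercury light through the DAPI cube. Here the tracer is India ink. Its carbon already absorbs strongly across the visible spectrum, and there is no silver compound for UV to convert. Contrast is therefore independent of earlier illumination. The students can photograph the slides directly in brightfield, keeping camera settings constant.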